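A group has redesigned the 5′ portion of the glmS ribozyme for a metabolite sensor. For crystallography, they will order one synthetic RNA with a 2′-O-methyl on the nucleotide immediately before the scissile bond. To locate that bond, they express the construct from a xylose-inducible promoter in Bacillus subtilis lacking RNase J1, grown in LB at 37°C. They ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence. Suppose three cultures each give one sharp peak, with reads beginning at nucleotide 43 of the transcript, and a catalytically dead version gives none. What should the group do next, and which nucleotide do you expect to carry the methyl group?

Reads beginning at nucleotide 43 would ordinarily put the scissile bond between 42 and 43, and the methyl on 42. Before accepting that, I need to ask whether this library could capture the end the ribozyme makes.

Cleavage by glmS leaves a cyclic phosphate upstream and a 5′ hydroxyl downstream. T4 RNA ligase 1 needs a 5′ phosphate to attach the adapter, and no kinase treatment is described. The immediate product should therefore be invisible. More ligase or longer incubation would not change that, so the captured molecules presumably acquired a phosphate through another event.

Three matching cultures make random breakage unlikely. A reverse transcriptase stop would not explain a proper adapter junction. The dead mutant shows that the peak depends on catalysis, but an end produced by processing the cleaved RNA would disappear in that mutant too.

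The time the product spends in the cell then matters. Immediately after cleavage, it should have the true end and be unligatable. Given much longer, it could be trimmed or cut again, leaving a phosphate. Removing RNase J1 prolongs its life while leaving other nucleases present, and a folded RNA could stop them at one sharp boundary. Phosphorylation of the original end is possible, but these data cannot distinguish that from lost nucleotides. With the 5′ region redesigned, I would not rely on native numbering either, and a misplaced methyl could leave their only crystallography RNA cleavable.

I would hold the order and map the cleavage directly, using purified transcript with magnesium and glucosamine-6-phosphate, then treating with polynucleotide kinase and ATP before adapter ligation and sequencing. An aliquot without kinase is the one control I would add, as the true end should depend on that treatment. The methyl belongs on the nucleotide immediately before that end. I expect it to lie upstream of 42, probably at the residue corresponding to the native A before the conserved G. I am very sure the present experiment does not establish 42, but only moderately sure the position will move.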